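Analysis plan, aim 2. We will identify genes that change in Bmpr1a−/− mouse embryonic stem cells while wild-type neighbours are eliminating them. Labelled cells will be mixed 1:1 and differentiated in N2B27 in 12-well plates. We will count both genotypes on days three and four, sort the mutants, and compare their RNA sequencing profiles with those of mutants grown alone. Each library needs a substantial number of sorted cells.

Most people would seed heavily for more RNA, but crowding weakens elimination of these mutants, so we could sequence cells that are barely competing. We will start at 40,000 cells per genotype per well and pool wells for yield. Because results differ between labs, we will first test 40,000, 80,000, 160,000 and 320,000 total cells against identically fed monocultures at matching totals. For each density, we will divide mutant fold expansion (final over seeded number) in coculture by that in monoculture. We will sequence where this ratio is clearly below one and monocultures remain healthy.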